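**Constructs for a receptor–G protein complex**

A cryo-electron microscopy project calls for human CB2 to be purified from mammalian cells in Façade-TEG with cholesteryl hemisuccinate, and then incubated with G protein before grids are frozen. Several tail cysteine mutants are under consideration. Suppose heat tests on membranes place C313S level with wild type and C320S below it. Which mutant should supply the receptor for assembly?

The receptor must survive in detergent until G protein binds, so selection belongs in that detergent. Membrane tests misorder this pair. Once purified in this mixture, C313S, which lacks the palmitoylation site, is markedly unstable, while C320S approaches wild type.

Purify wild type and all candidates, including the poor membrane performers. Warm them at 42 °C with 10 μM CP-55,940, collect aliquots on ice over time, and measure G protein activation relative to each unheated sample. Assemble the complex with the mutant that preserves the highest proportion of its activity.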